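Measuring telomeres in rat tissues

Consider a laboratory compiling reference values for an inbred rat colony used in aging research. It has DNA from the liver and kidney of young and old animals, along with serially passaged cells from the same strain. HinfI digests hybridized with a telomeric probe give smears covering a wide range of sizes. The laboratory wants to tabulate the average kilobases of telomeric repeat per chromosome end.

A terminal fragment extends inward to the first restriction site, so its size overstates the repeat tract. In C57BL/6 mice, HinfI leaves roughly 10 kb of subtelomere attached, enough to make short tracts resemble longer human ones on a gel. That figure cannot be assumed for rats, whose offset must be measured and subtracted.

Choose samples spanning the widest range of lengths. Quantify the digests fluorometrically, load equal masses on one pulsed-field gel, and probe the denatured DNA. Run short samples on a constant-field 0.7% gel as well, to retain small fragments. From background-subtracted intensities ODᵢ at lengths Lᵢ, obtain the signal I = ΣODᵢ and the mean M = I/Σ(ODᵢ/Lᵢ).

Within each gel, fit M = S + kI. Because only repeats bind the probe, extrapolating to zero signal leaves the average nontelomeric length, S. Tabulate M − S with its uncertainty beside M.

Support for this procedure comes from mouse material, and interstitial repeats or uneven loading can distort it. Check linearity and agreement between gels, and confirm that ratios of corrected lengths match quantitative FISH intensities.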